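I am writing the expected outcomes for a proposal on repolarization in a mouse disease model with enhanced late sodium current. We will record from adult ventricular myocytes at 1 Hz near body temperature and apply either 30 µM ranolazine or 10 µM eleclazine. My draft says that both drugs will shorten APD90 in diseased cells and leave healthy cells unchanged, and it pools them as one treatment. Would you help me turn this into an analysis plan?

APD90 reflects every current a drug touches, so two compounds sharing a target can move it in opposite directions. Pooling yours could cancel two real effects.

Write a separate prediction for each. Ranolazine should prolong APD90 in both groups despite inhibiting late current. Mice make little use of IKr, its best-known off-target, but it presumably affects other currents too. The more selective eleclazine should shorten APD90 in both groups. Remove the claim that healthy cells will be unchanged, since their basal late current appears to delay repolarization, and their percentage response may resemble the model's.

Make eleclazine against time-matched vehicle your primary comparison. Use 100 × (APD90 on drug − APD90 before drug)/APD90 before drug as each cell's outcome, and add APD90 − APD25 to capture late changes. Analyze ranolazine on its own, and budget for voltage-clamp confirmation of block at both drug concentrations.

State that the supporting evidence is thin, that pilot recordings will supply effect sizes, and that the predictions cover only isolated mouse cells under these conditions.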